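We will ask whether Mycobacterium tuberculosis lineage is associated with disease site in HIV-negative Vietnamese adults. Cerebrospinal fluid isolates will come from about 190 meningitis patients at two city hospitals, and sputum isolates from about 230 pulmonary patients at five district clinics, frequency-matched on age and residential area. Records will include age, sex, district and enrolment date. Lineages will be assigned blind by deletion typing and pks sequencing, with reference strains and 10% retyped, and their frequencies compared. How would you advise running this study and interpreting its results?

This is a case-control comparison, and the main concern is whether separate recruitment could create a lineage difference unrelated to disease site. Lineages can vary with age and place, and city hospitals usually draw from wider areas than district clinics. However, the groups are frequency-matched on age and residential area, and sex, district and enrolment date are recorded for adjustment. To produce an odds ratio near two, a remaining factor would need roughly threefold or stronger associations with both lineage and patient group. Leftover differences within age bands or matched areas are unlikely to be that strong, and restriction to HIV-negative adults removes another major source of confounding.

A second consideration is that meningitis begins with lung infection, so some meningitis patients will also have pulmonary disease. This does not invalidate the comparison, which concerns meningeal involvement versus pulmonary disease without it. Pulmonary patients with signs of meningitis should be excluded, but such cases should be too few to shift the result much. Blind typing with reference strains and retyping likewise makes important lineage misclassification unlikely.

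The study can go ahead as designed, with both groups enrolled over the same period. The analysis should begin with an overall test of lineage against disease site, followed by logistic regression including age and residential area, as the matching requires, together with sex and enrolment date. Repeating it within districts represented in both groups provides a simple check on referral effects. As a rough estimate, these numbers give good power for an odds ratio of about 1.8 to 2 for a common lineage, and less for rare ones.

A difference that persists after adjustment should be reported as an association between lineage and meningeal rather than pulmonary disease among culture-positive, HIV-negative Vietnamese adults. It would not by itself establish a mechanism or give the absolute risk of meningitis. A null result would argue against a large association while leaving modest ones possible.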